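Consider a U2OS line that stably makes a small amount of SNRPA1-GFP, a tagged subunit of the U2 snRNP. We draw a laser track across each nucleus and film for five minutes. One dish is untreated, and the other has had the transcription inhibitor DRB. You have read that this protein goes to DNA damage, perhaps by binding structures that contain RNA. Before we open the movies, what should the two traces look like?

Expect a nearly flat untreated trace and a stripe after DRB. Reasoning from RNA alone suggests the reverse, but it overlooks supply. Before sites saturate, enrichment goes roughly as site abundance × affinity × free fraction. A protein busy splicing has few molecules to send, and stopping transcription can release them. Transient expression at two to four times this level also gives a brief stripe, so ask how any published cells were made.

To test this, give an hour of vehicle, 50 μM DRB or 100 nM spliceostatin A, a splicing inhibitor. Include brighter cells and GFP alone, and record starting brightness. Image immediately, subtract background, and divide the track's fold change by the whole nucleus's fold change. Values above one, beyond the noise of undamaged regions, mean recruitment.

If both drugs and extra expression reveal stripes, photobleach undamaged nuclei, where release should speed recovery. This explanation rests on one protein in one cell type, so check each new subunit. It also leaves open whether the endogenous protein normally accumulates.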